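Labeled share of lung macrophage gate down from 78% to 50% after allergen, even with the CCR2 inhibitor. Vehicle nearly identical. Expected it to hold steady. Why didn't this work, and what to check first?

My best bet is that the drop isn't driven by CCR2 recruitment. Resident macrophages divide after allergen and can dilute a dye or bead label. Alternatively, unlabeled eosinophils, which are also Siglec-F positive, have entered the gate, or the inhibitor was underdosed.

Check the existing files first. Regate on CD64+ CD11c high Siglec-F high cells, and if the share recovers, the drop came from contamination or from interstitial or recruited macrophages. Intranasal dye can also label cells in the interstitial gate, so judge each compartment against its own baseline. Then compare absolute counts and label intensity. Dimmer labeling with stable or rising macrophage totals suggests division. Steady labeled counts with extra unlabeled CD11b high cells suggest recruitment, while fewer labeled cells at unchanged brightness suggest death or poor recovery.

Next time, add an EdU pulse and confirm that blood Ly6C high monocytes fall at trough. If they don't, revise the dosing or use Ccr2 knockouts.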